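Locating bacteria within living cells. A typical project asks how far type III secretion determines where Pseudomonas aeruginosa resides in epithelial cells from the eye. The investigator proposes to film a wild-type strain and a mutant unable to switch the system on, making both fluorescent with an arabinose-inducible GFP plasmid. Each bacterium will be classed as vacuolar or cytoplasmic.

Identical labeling does not guarantee a fair comparison. In strain PAO1, induced pBAD-GFP reduces secretion in broth, and fewer bacteria show cytoplasmic spread in corneal cells than with GFP driven by a type III secretion promoter. The null mutant stays in vacuoles, so the true contrast is in all likelihood larger than shared induction suggests. For other strains, the promoter reporter is an inexpensive safeguard. Use it for wild type, stating that it reveals only bacteria expressing the system, and keep arabinose for the mutant, in which the reporter stays dark.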